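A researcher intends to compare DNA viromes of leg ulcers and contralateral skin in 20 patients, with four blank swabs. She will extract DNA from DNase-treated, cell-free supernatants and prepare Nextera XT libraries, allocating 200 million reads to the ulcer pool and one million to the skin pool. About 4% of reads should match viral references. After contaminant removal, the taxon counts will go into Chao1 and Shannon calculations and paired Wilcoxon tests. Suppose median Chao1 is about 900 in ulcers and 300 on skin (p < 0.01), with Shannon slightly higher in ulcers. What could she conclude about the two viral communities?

The first thing to work out is how thoroughly each site is sampled. With even pooling, each ulcer receives about 10 million reads and each skin sample about 50,000. At 4% viral, that leaves roughly 400,000 and 2,000 viral reads per sample, before contaminant removal.

This 200-fold gap would matter little if 2,000 reads captured nearly every taxon, but that is implausible for uneven communities containing hundreds. A virus making up 0.01% of viral reads would appear about 40 times in an ulcer library, yet be missed about 80% of the time on skin. Chao1 estimates unseen taxa from singletons and doubletons, but it is a lower bound that rises with depth in undersampled communities. Identical communities could therefore give 900 and 300. Shannon depends more on common taxa and is less affected, so a slight increase is also what depth alone would produce.

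Pairing cannot help, because the bias points the same way in every patient, and the small p value shows only that the difference is consistent. The blanks address contamination and leave this bias untouched.

She should repeatedly subsample each pair to equal viral read counts and recalculate both indices, or preferably sequence the skin libraries to comparable depth and inspect rarefaction curves. As it stands, she cannot conclude that ulcer viromes are richer or more diverse than skin viromes, because sequencing depth could explain the whole result.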